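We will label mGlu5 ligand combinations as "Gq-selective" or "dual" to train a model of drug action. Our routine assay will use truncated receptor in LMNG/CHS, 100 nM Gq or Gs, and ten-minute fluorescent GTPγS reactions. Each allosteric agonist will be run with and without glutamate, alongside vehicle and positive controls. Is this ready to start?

**Review.** The labels would come from a protein lifted out of its natural setting. Neighbouring material often keeps proteins in working shape, so isolation can hide real partnerships. Bcl-xL, for instance, can stop inhibiting a calcium channel when its membrane anchor is deleted, although it stays folded, possibly because it is no longer positioned correctly.

What you have removed is the bilayer. With glutamate and at least one allosteric agonist, mGlu5 activates Gs in bicelles but not in your detergent, while Gq responds in both. The reason is unproven, and other compounds need checking, but your model could learn false "Gq-selective" labels.

Please add a stage first. Detergent can suppress a single response, and controls in the same detergent cannot expose that. Retest every apparently selective combination in 12% DMPC:CHAPSO bicelles (2.8:1), using the same receptor batch, both G proteins, single ligands and a ligand-free baseline. Award the label only where Gs remains silent in lipid and in a cellular cAMP assay.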